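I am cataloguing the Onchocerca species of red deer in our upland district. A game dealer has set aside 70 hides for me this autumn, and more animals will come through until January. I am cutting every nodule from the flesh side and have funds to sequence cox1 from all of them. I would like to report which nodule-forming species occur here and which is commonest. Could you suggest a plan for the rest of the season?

Start inspecting carcasses too. Skinning takes O. jakutensis nodules away with the hide but tends to leave O. flexuosa in the back-muscle fascia, so even complete sequencing of your collection could miss a common species.

Choose deer regardless of visible nodules, and attend skinning before any trimming. Search each inner hide and its matching carcass, covering the fascia from shoulder blades to sacrum and the thighs. Record each nodule's surface, and identify worms by morphology and cox1. Rank species using these animals only. For the 70 hides, report O. flexuosa as inadequately sampled.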